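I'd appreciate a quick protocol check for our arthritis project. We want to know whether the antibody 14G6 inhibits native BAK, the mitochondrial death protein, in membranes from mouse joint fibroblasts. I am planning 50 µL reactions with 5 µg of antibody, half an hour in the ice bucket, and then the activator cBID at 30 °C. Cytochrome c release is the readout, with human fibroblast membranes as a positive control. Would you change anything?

Yes, move the mouse samples' half hour to 30 °C, still ahead of cBID. In fibroblast membranes, 14G6 needs that warmth to bind and block mouse BAK efficiently. Human BAK is blocked after ice, so your control would pass while you underestimated the mouse effect.

Keep your dose as a starting point, without assuming it will stop all release. Warm tubes lacking antibody, cBID or both in parallel to reveal any leakage from warming, and measure inhibition against the warmed cBID-only tube.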